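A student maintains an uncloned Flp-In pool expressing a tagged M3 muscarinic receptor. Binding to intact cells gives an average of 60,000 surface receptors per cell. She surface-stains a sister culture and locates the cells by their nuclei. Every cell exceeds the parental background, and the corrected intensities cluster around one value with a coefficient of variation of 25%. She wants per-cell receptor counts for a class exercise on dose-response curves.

Question 1. When would assuming similar counts in every cell be unsafe?

Answer. It is unsafe when supported only by targeted integration and drug selection. Certain receptors yield pools containing both negative and strongly expressing cells, so unmeasured pools need broad mixture scenarios too.

Question 2. Does that concern apply here?

Answer. No. Counting nuclei would have revealed unstained cells, yet all were positive and closely grouped.

Question 3. What should she simulate?

Answer. She should use a single narrow distribution, such as a lognormal with mean 60,000 and standard deviation 15,000.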